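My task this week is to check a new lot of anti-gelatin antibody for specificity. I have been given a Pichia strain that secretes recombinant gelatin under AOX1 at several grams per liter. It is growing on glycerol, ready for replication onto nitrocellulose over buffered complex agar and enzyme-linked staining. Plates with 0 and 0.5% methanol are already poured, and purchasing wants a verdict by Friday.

Ordinarily I would call any staining of uninduced patches nonspecific, but that could condemn a good antibody. A secretor this productive can stain fully without methanol, probably because modest derepression deposits enough real antigen to saturate detection. Support for that is sparse, so I will check uninduced supernatant for gelatin by Western blot. For my negative control, I need an empty-vector strain on each membrane, washed and developed identically. If it stays pale while the producer darkens on both plates, the uninduced color gives me no reason to reject the lot.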